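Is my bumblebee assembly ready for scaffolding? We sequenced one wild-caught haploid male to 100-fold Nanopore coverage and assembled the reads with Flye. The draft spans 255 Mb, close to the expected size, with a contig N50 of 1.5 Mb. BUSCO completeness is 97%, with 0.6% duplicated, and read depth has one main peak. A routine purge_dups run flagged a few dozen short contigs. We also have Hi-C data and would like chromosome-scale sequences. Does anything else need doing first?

**Best answer:** You can go ahead with ordinary polishing and scaffolding.

Extra work is sometimes needed when the specimen is a highly heterozygous diploid. Its two haplotypes create forks in the assembly graph, leaving loci duplicated and contigs broken. If one purge proves insufficient there, it can help to discard the reads belonging to the redundant allelic contigs and assemble again, over several rounds.

Your male is haploid, so he has no second haplotype to cause those forks. The assembly size and low duplication agree with that. Your breaks more probably reflect repeats or local gaps in coverage, and throwing away reads would only deprive the assembler of real sequence.

I would proceed as follows.

1. Save the draft and its size, N50 and BUSCO scores as your baseline.
2. Inspect the flagged contigs before deleting any. They cannot be alternative alleles in this animal, and may be repeats, true paralogs or assembly artifacts. Retain those with sound read support.
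3. Screen for contaminants using sequence similarity, GC content and depth, and set the mitochondrial genome aside.
4. Polish with the full read set, using a tool and model suited to your basecaller.
5. Map the Hi-C reads to the polished contigs, remove PCR duplicates, and run a scaffolder such as YaHS.
6. Examine the contact map. Each chromosome should form a block with a continuous strong diagonal. Break or reorient joins that the contacts contradict, consulting the long reads where you are unsure.
7. Run BUSCO again with the same lineage and settings, and map the Nanopore reads back. Completeness should hold steady, and depth should be fairly even outside repeats.

Expect some repeat-rich contigs to remain unplaced, and include them in the release alongside the chromosomes.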